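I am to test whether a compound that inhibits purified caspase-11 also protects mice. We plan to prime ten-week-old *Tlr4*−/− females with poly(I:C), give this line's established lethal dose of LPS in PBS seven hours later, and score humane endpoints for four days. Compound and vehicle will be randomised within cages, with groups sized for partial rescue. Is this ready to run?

Cage effects are the obvious objection, but both treatments will share every cage.

I pause longer over using death to report on one protein. When an outcome needs two components, disabling either prevents it, and the outcome cannot tell me which was hit. In primed wild-type mice, moderate LPS doses can require TLR4 as well as caspase-11, so a mere TLR4 blocker can pass as a caspase inhibitor. That is why the challenge must be strong enough to kill without TLR4.

For that mistake to happen, though, there has to be a receptor to block. My animals have none, and the dose is already lethal to them. Any protection must come from somewhere else, and the enzyme activity makes caspase-11 a reasonable candidate. I will keep the dose, randomise the mice and run the experiment as written.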